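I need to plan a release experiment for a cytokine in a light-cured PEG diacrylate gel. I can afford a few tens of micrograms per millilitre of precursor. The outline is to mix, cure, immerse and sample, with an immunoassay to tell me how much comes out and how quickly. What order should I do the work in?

First I should find out whether anything useful comes out. At this dilution, TGF-β1 and IL-4 show less than 2% detectable release into PBS after curing in 4 kDa PEGDA with Irgacure 2959. Initiator radicals probably do some of the harm, and tethering or trapping may contribute. Rehearsing with concentrated lysozyme in 575 Da PEGDA would falsely reassure me, since all of that comes out.

So my first gels get the real cytokine at the real concentration, and I test the released material on responsive cells too. Beside them I need four solutions: untreated, illuminated, with initiator in the dark, and with initiator under the lamp. A drop confined to the last points at the cure. Four normal readings would still leave the gel as a suspect. A weak spike taken through my buffer, plastics and freezer will expose handling losses.

If enough active protein emerges, I keep the plan. If the cure or gel is costing me, I try curing blanks, washing them and soaking the cytokine in, with both versions releasing into the same medium.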